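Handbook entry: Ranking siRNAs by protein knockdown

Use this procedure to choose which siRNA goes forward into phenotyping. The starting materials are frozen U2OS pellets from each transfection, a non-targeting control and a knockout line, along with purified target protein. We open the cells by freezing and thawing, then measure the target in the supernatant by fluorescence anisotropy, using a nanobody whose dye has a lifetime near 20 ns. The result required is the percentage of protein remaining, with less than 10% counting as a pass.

Most people would first clarify each lysate, subtract the probe's buffer reading and divide by the non-targeting control. That can fail a good siRNA. Clear supernatant retains DNA and RNA, which can slow the probe's rotation and pass for residual protein. Remove them first.

1. Suspend 50 million cells per mL in PBS with 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors, and freeze-thaw three times. EDTA would sequester the magnesium needed next.
2. **Digest with a Benzonase-type nuclease for 90 minutes at 37 °C.** This step matters most, because it breaks up the long DNA and RNA that centrifugation leaves behind. Try a lower temperature for fragile targets.
3. Centrifuge at 20,000 × g for 20 minutes at 4 °C to remove debris. Read the supernatant 10 minutes after adding probe.
4. Verify the digestion with an irrelevant nanobody bearing the same dye, read in buffer, treated lysate and an enzyme-free incubation. Extend the time or dose until no further fall occurs. The mechanism, probably viscosity, is unconfirmed, so record the fall simply as nuclease-sensitive background.
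5. Immunoblot the treated material, because target lost during warming would distort the result.
6. Investigate any surviving offset with probe-free lysate for optical effects, followed by tests for nonspecific binding.
7. Subtract each sample's irrelevant-nanobody reading. This handles small residual offsets, although it cannot reopen a narrowed assay window.
8. Build a curve below saturation from purified target in knockout lysate digested the same way. Equalize total lysate with knockout material so that all wells share a background.
9. Compute the detection limit, 3.3σ/slope, where σ is the standard deviation of digested target-free wells. Report lower values as upper bounds.
10. Calculate 100 × sample concentration/control concentration. Award a pass only if the detection limit itself lies below 10% of the control.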